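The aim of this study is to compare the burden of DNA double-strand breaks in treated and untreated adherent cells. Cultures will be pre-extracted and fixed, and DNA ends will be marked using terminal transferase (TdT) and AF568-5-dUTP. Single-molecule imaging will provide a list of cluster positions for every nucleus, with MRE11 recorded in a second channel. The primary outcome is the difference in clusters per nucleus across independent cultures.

**Eligible data.** Counts will come from dye-rich, extended reactions. One-hour apoptosis conditions lose signals, probably because abundant natural dNTPs are incorporated faster and produce dye-free tails. Image processing cannot restore those ends.

**Labelling.** The default will be 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37 °C, using about 4 µL of kit TdT in 100 µL of buffer, kept dark and humid. Three PBS washes and 30 minutes of blocking will precede antibody staining.

**Calibration.** Because these settings have limited validation, dNTP level and duration will first be varied on equally damaged samples. We will fix them where background-corrected counts level off with little no-TdT signal.

**Specificity.** Observed MRE11 overlaps will be divided by their mean over 20 within-nucleus randomizations. Relative to untreated cells, this ratio should increase with neocarzinostatin (200 ng/mL, one hour) but not hydroxyurea (1 mM, four hours).

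**Reporting.** We will estimate the difference in detected clusters, with cultures as replicates, and make no claim of complete detection.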